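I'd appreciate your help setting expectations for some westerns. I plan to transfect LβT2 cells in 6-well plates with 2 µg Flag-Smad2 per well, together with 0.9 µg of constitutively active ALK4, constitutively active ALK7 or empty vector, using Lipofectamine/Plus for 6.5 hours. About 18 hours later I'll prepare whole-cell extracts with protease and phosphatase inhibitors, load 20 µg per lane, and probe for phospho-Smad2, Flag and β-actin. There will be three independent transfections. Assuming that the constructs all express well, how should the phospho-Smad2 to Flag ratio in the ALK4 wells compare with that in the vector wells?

The signal begins with Flag-Smad2 made in the transfected fraction of cells. Because the plasmids are delivered together, most of those cells will also receive the receptor. Constitutively active ALK4 phosphorylates the C-terminal serines of Smad2 without needing ligand or a type II receptor, and it continues doing so until harvest, replacing phosphate removed by phosphatases.

Some Flag-Smad2 will also be phosphorylated by the cells' own receptors, since LβT2 cells make activin B and respond to it. Overexpression supplies more substrate, so a band in the vector lanes would be unsurprising. However, those wells contain the same amount of Smad2 plasmid and measure exactly this background. To hide the ALK4 effect, autocrine signalling would have to drive phosphorylation close to its maximum. That is unlikely, as these cells retain a strong response to added activin.

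Once phosphorylated, Smad2 associates with Smad4 and accumulates in the nucleus. Whole-cell extraction should recover this pool, and the inhibitors protect it from dephosphorylation and proteolysis. Some activated protein is degraded before harvest, but dividing by Flag largely accounts for changes in the amount remaining.

On the blot, the phospho-antibody also detects endogenous Smad2, which runs close to the tagged protein and contributes nothing to the Flag signal. If the bands merge, basal phosphorylation in untransfected cells could compress the fold change. With well-expressed Flag-Smad2 and an active receptor in the same cells, this should be too small to conceal the increase.

The phospho-Smad2 to Flag ratio should therefore be clearly higher with ALK4 than with vector, roughly severalfold or more, with broadly similar Flag and β-actin bands. The vector lanes should show a faint or undetectable phospho-band, so the exact fold change will be less reliable than its direction. The antibody should recognise the C-terminal Ser465/467 site, and ALK7 should raise the ratio as well.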